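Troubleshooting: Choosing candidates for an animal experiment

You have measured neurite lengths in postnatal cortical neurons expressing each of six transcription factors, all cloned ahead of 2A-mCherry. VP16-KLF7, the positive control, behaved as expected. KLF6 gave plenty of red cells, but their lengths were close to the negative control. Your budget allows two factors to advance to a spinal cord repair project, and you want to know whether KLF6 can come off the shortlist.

**Likely problem:** The ranking may reflect the vector. Attaching 2A-mCherry can remove more than half of KLF6's growth benefit. VP16-KLF7 tolerates this arrangement, so your positive control cannot reveal the loss, and you could discard a strong candidate.

**Remedy:** Retest before choosing.

1. Express wildtype KLF6 from CMV with its stop codon intact and no tag. Use EBFP in that backbone as the baseline.
2. Mark cells with a second plasmid encoding EGFP, at one part marker to four parts test or control DNA. Keep total DNA equal.
3. Transfect neurons from roughly week-old rats, and confirm by staining that green cells overexpress KLF6.
4. Two to three days after transfection, trace βIII-tubulin in 200 or more green neurons per condition.
5. Rank candidates on culture means from at least three litters, retesting the other apparent failures without tags too.

**Before ordering vectors:** Evidence for this loss covers only one layout. Any linked version intended for animals should first give a length gain over control close to that of untagged KLF6.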